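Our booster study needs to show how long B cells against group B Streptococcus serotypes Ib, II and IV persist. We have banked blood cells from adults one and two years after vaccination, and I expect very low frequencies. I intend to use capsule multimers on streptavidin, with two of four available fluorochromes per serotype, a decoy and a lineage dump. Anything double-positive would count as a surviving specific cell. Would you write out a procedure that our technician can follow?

A double-positive event arises whenever a cell holds on to the polysaccharide, and it can do so in more than one way. Specific cells use their antigen receptor. Others appear to use Siglecs, which recognise the α2,3-linked sialic acid on these capsules. The second kind are true B cells that bind both colours and leave the decoy alone, so your controls would pass them. At low frequencies, they could make a faded response look durable.

Two measures matter most: pre-treat with anti-Siglec-9, and require the assigned colour pair with nothing extra. Excluding multi-serotype cells without blocking risks throwing away specific cells as well.

Your technician should work in this order.

1. Choose three distinct colour pairs, keeping the unused pairs for background.
2. Make every colour in its own tube, slowly adding streptavidin to reach four moles of polysaccharide per mole of streptavidin. Add biotin to 28 µM, and spin out aggregates for five minutes at 2,500 × g.
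3. Incubate thawed cells on ice for 20 minutes with viability dye and Fc block in PBS. Wash in PBS with 0.5% BSA and 2 mM EDTA.
4. Label surface markers on ice for 20 minutes, then wash.
5. Resuspend in buffer containing 10 µg/mL unlabelled anti-Siglec-9. As timing is untested, start with 15–20 minutes on ice and do not wash.
6. Save a no-multimer aliquot. Give the rest multimers, titrated around 2.5 µg/mL, for 30 minutes on ice, and wash.
7. Count B cells bearing the correct two fluorochromes and neither of the others. Log cross-reactive cells separately.

Published support for the block is sparse, so run some samples both ways and look for a selective fall in cross-reactive cells. Also confirm that antiserum-coated beads capture only their own probe, and that unmodified polysaccharide, at 100 µg/mL for 30 minutes, suppresses its own serotype while a different one does not. Claim persistence only above the limit set by an empty pair, which can be around one per 100,000 B cells.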